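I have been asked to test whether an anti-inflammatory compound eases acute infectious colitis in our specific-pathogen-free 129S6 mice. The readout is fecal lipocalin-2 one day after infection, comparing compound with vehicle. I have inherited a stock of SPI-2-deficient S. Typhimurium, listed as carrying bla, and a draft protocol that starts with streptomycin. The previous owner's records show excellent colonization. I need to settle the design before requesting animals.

Above all, I need inflamed vehicle mice, or the compound will have nothing to reduce. Those colonization records cannot tell me whether I will get them.

My first thought was that SPI-1 drives early colitis and this strain still has it, so the draft should work. That assumption is unsafe. After streptomycin, a SPI-2 mutant can fill the gut while day-one lipocalin-2 stays near baseline. I could end up discarding a useful compound because neither arm had colitis.

Ampicillin leaves a different resident community, and day-one lipocalin-2 can be around a hundred times higher. The direction applies to 129S6 as well as C57BL/6 mice, but the evidence is from one institution, so I won't count on that magnitude here. I will begin with a pilot.

First, I will verify that the stock really grows on ampicillin, since drug remaining in the gut could suppress a sensitive strain. I will use this exact stock throughout, because plasmids can affect virulence.

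Next, each mouse gets a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Twenty-four hours later, I will collect baseline pellets and then infect orally with 5 × 10^7 CFU. Baseline lipocalin-2 should be low or undetectable.

One day after infection, I want about 10^9 CFU/g feces, lipocalin-2 well above 200 ng/g, and cecal histology that agrees. If counts are high and inflammation is low, I will revisit the pretreatment before blaming the mice or the strain.

Only then will I randomize littermates to compound or vehicle, with identical pretreatment in both arms. Old streptomycin animals cannot serve as controls, so I will base group sizes on the variation in my own pilot.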